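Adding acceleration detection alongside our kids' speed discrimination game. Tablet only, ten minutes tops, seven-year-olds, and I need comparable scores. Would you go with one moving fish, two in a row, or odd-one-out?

Two in a row, assuming your speed game also uses two, because matching the format keeps guessing and memory demands comparable. Ask "Which fish sped up?" One fish is quicker but confounds sensitivity with willingness to say yes. Odd-one-out is better only if your existing game uses it or children struggle with the instruction.

Show each fish for about a second, matching mean speed and distance within pairs. Vary speed between trials. Allow six easy practice trials, then about 40 on a two-down, one-up staircase, with occasional easy ones to check attention. That takes roughly four minutes per game.

Score both as (target fish's final speed − standard speed)/standard speed. Children can succeed just by picking the fish that finishes faster, and final minus initial speed would make them look twice as bad at acceleration. If you need to isolate seeing acceleration itself, vary mean speed widely within pairs instead.

Put the tablet on a stand and pilot with five or six children to set starting levels.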